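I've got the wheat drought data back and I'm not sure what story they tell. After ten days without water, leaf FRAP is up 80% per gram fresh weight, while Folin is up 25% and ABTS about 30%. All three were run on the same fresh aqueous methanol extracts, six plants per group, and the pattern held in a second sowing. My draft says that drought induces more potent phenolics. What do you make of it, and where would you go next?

I wouldn't claim more potent phenolics yet. The pattern looks real, but water loss could explain much of the shared rise. A fall in leaf water from 85% to 81% concentrates everything by about 27% per gram fresh weight, enough to account for your Folin and ABTS results.

Water loss cannot explain FRAP rising about 40% relative to the other two, so the mixture of reductants has probably changed. That could mean different phenolics, but it could also mean ascorbate or thiols, and none of these assays is specific for phenolics. Ascorbate is worth testing first because it responds fully in FRAP, whereas some wheat phenolics respond much more strongly in ABTS and Folin. Thiols such as glutathione can also rise in drought. They barely respond in FRAP alone but can inflate its response to phenolics, a bias that is much smaller in ABTS.

Start by expressing everything per dry weight, using matched leaves if necessary. Then run all three assays on fresh extracts with and without ascorbate oxidase, diluting into buffer near pH 6 so that the enzyme works. Measure ascorbate separately in a cold metaphosphoric acid extract. If the extra FRAP survives the enzyme, measure thiols with Ellman's reagent. They may be too dilute to matter, so add glutathione to control extracts to match the drought level. If that reproduces the excess, use the copper-based CUPRAC assay, where thiols and phenolics are additive. Otherwise, profile the phenolics by HPLC or LC-MS, looking for a shift towards luteolin derivatives such as isoorientin, which reduce iron much better than their apigenin counterparts.

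For now, the draft could say that drought increased ferric reducing capacity per unit fresh weight more than Folin or ABTS responses, suggesting altered antioxidant composition.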